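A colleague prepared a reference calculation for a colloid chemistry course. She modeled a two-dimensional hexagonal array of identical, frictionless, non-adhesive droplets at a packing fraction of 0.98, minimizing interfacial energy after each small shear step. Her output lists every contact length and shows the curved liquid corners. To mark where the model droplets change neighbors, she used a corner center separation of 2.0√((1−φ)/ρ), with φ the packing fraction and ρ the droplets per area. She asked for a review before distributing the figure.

Her threshold is appropriate. It becomes doubtful when applied to real, confined emulsions of mixed droplet sizes, where contacts can give way with roughly a junction width of flat film remaining. Her figure describes an ideal, ordered array at equilibrium, which is exactly the case for which the formula was derived. Its contacts shrink continuously until the corners meet, so no calibration against movies is needed. She should mark the exchange at a center separation of about 0.28/√ρ and hand out the figure as planned.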